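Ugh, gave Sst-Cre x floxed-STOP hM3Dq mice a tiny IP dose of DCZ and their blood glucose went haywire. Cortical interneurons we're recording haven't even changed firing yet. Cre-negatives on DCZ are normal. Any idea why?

My bet is that you're activating pancreatic delta cells. The cross puts hM3Dq in every cell that has ever expressed Sst-Cre, and Gq signalling in delta cells releases somatostatin, which suppresses both insulin and glucagon. Glucose can therefore go either way, depending on feeding state. Somatostatin cells in the gut may contribute by altering gut hormones and gastric emptying. Hypothalamic or brainstem Sst neurons are less likely, but possible because DCZ enters the brain within minutes.

To check, give both genotypes the same dose after a matched four-hour fast and measure tail glucose at 0, 15, 30 and 60 minutes, with glucose on hand for hypoglycaemia. Collect plasma at baseline and 15 minutes. Insulin that stays low as glucose rises, or glucagon that fails to rise as it falls, points to the islets. Stain the pancreas for somatostatin and your allele's tag or reporter as well. If doubt remains, DCZ suppressing secretion from isolated islets shows that the effect doesn't need the brain.

The unchanged firing may simply mean that your dose is enough for islets but too low for cortex, since transgenic receptor expression is usually weaker than viral expression. I'd expect a response within 10 to 20 minutes. If there's none by 30, check cortical expression and try about 100 nM DCZ on a slice. Don't raise the systemic dose in these mice, because glucose swings can both harm them and alter cortical activity.

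Whichever of those sources is responsible, the fix is to restrict the receptor. Inject 200 to 300 nl of AAV-hSyn-DIO-hM3Dq-mCherry per cortical site in plain Sst-Cre mice, wait three weeks, and start DCZ at 1 to 3 micrograms per kilogram, with mCherry-only controls. To use the cohort you have, apply DCZ through the craniotomy or a cannula and confirm that glucose stays flat. If you record under anaesthesia, take that glucose baseline after induction, as isoflurane and ketamine with xylazine can both raise it.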